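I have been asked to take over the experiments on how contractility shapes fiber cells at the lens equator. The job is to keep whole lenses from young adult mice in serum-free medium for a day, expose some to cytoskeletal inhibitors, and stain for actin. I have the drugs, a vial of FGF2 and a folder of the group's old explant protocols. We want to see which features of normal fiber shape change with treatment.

My controls must stay normal, so I cannot borrow a dose meant to differentiate explants. I will give every dish 1 ng/mL FGF2. With none, stray protrusions appear, while just 5–25 ng/mL suppresses protrusions too far and crowds the tips, possibly hiding drug effects.

Familiar inhibitor doses deserve similar caution. I will begin nitro-blebbistatin at 40 µM, since 50 µM already makes fibers abnormal.

These numbers are only loosely established. I will first compare vehicle lenses with freshly fixed ones, looking for both smooth young hexagons and more posterior lamellipodia.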